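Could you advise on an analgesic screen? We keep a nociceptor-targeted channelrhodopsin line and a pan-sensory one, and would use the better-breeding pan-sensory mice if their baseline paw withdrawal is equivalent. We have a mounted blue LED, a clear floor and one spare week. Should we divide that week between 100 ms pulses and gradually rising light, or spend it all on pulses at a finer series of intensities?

Consider what the finer series leaves constant: every stimulus arrives all at once. Systems that answer a sudden input alike can part company when it builds slowly, and sampling more strengths never tests that.

Here, sudden light synchronizes the afferents, whereas gradual light may let touch fibers in the pan-sensory mice inhibit nociceptive signaling. That explanation is untested, but pulses do understate the difference between such lines. You could declare them equivalent and build your screen on a line that responds erratically to gradually rising light.

So divide the week, and treat the light's time course as a variable. Program a 15 s linear ramp, with its maximum piloted so that the faster line withdraws after about 1–2 s, and use it for both lines. Give each mouse at least seven ramps, counterbalanced with pulses and at least two minutes apart, ending the light at withdrawal. Compare each animal's median ramp latency and its coefficient of variation (SD/mean) between lines before choosing which to keep.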